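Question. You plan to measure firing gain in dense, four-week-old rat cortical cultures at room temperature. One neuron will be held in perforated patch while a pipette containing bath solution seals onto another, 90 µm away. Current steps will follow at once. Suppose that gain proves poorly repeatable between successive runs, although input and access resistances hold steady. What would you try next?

Model answer. Washout of cytoplasmic messengers is the usual suspect, but perforated patch retains them.

More telling is that a physical intervention comes directly before the first run. A step meant to capture a cell's state can provoke a different one. Thus harsh treatment with ribosome-stalling drugs, intended to preserve a protein's association with ribosomes, can reduce it, probably because the cell stops initiating translation.

Here the second pipette is meant only to listen, yet its approach and seal mechanically evoke a spreading calcium wave, even when it holds bath solution. Responding neighbours fire about a quarter more to injected current, then recover over 5 to 10 minutes, with input resistance unchanged throughout. Early runs would overstate gain, and recovery would resemble rundown.

I would therefore take a baseline from the first cell once it has recovered from its own seal, then approach the second at minimal pressure. In a pilot, I would repeat the steps at 2, 5 and 10 minutes, analysing separately the cells that slowly depolarised during the approach. Their gain should rise and return. For the real data, both current steps and cell-attached logging would begin 10 minutes after the latest seal or attempt.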